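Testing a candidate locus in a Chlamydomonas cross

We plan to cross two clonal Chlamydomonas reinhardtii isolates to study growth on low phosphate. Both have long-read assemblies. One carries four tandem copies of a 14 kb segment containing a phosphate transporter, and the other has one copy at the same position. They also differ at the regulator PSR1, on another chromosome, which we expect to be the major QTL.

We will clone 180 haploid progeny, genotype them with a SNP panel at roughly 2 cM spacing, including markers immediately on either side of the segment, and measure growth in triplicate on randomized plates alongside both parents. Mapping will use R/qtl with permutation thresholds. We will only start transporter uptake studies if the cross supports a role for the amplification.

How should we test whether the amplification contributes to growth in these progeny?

Your markers will show which parent supplied the region, but will that tell you how many copies each clone has? Tandem repeats can recombine within a chromatid or between sisters, during meiosis or ordinary growth, without changing either flank. The parental assemblies do not tell you how often this array does so. If its carriers averaged two copies instead of four, a linear dosage effect would shrink to a third, and you would need about nine times as many progeny to detect it by markers. You could then abandon the uptake studies on a false negative.

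I would measure copy number in all 180 clones by qPCR against a single-copy gene, using the cultures you phenotype. Fit each clone's plate-adjusted mean growth to measured copies, PSR1 genotype and their interaction, since the regulator may determine whether extra transporters help. Report the dosage slope and confidence interval in each PSR1 background.

Go ahead with uptake studies if growth rises with copies in either background, and drop them only if both intervals exclude a worthwhile benefit.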